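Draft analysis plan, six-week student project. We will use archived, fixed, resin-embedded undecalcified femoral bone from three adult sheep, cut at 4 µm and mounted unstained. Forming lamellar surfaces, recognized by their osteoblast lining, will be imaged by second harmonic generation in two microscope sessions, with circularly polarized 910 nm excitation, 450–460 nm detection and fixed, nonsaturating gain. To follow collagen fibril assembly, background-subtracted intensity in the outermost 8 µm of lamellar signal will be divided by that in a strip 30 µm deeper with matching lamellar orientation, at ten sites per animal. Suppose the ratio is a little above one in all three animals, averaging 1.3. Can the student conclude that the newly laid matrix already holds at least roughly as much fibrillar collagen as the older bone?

I'd first ask whether the ratio is optically sound. Your filter brackets the 455 nm harmonic and is narrow enough that fixative or resin fluorescence should contribute little after subtraction. Circular polarization and matched lamellae deal with most orientation effects, a ratio within each site cancels drift between sessions, and both strips lie in the same 4 µm section, so the deeper one isn't seen through more tissue. I'd accept that the surface really is brighter.

What happens to brightness as the matrix ages, though? At the very youngest stage, assembling and aligning fibrils should raise it steeply, because their contributions add coherently. Later, mineral replaces water in and around those fibrils, changing molecular packing and the local refractive index, which could lower the signal without removing any collagen. Your inference needs the two strips to give the same signal for the same amount of fibrillar collagen.

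They probably sit on opposite sides of that change. Osteoid seams are typically around 10 µm thick, so your outer 8 µm beneath osteoblasts should be largely unmineralized, while the strip 30 µm deeper should be mineralized, and these sections retain their mineral. Osteoid is also likely to shrink and take up resin differently. A ratio of 1.3 could therefore reflect similar collagen content, or less collagen in the new matrix divided by a dimmed reference. The roughly quadratic dependence on collagen density doesn't rescue the claim, since the size of any dimming is unknown. Nor does agreement among three sheep, which would all share the bias.

So no, and I'm fairly confident the conclusion is unsupported, although it may be true. The student should report that the new matrix gives about 1.3 times the second harmonic intensity of older bone in undecalcified sections. To test the mineral risk, I'd use the second session to reimage some of the same sites after EDTA treatment on the slide, and see whether the deeper strip brightens relative to the surface.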